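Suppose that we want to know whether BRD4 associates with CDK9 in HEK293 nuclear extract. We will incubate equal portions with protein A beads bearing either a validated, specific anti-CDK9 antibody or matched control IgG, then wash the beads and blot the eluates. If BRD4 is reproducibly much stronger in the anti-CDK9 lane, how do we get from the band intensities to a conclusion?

Start by listing the ways in which BRD4 can reach the eluate. It can stick nonspecifically to resin and immunoglobulin, contributing N, or accompany captured CDK9, contributing A. With matched extract, antibody amounts and washes, the control lane measures N and the anti-CDK9 lane measures N + A. Therefore:

A = BRD4 signal with anti-CDK9 − BRD4 signal with IgG.

A third term would be needed on kinase-inhibitor beads, because an immobilized compound such as LY294002 can bind a BRD4 bromodomain itself. In that setting, co-enriched BRD2, BRD3 and BRD4 count as putative direct binders until they have been challenged separately with a BET inhibitor and MgATP. Here the bait is a specific antibody. The beads offer no small molecule for a bromodomain to bind, so the third term is absent and the ordinary subtraction holds.

Confirm that CDK9 was precipitated, measure the bands within the linear range, and calculate A for each independent extract. With A consistently above zero, report BRD4 as a component of CDK9-containing complexes.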